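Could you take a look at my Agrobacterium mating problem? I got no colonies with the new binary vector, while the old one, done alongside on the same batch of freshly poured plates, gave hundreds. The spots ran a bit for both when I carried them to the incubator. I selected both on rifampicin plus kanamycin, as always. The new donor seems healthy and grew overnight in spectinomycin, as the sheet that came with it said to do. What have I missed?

You've most likely selected with the wrong antibiotic. The sheet told you to grow the donor in spectinomycin, so that is almost certainly the new vector's bacterial marker, and kanamycin would have killed your transconjugants. Check the map, bearing in mind that a kanamycin gene inside the T-DNA is usually there for selecting plants.

If you have any mating mix left, plate it on your usual rifampicin plus spectinomycin at 100 µg/mL. Otherwise, repeat the mating. Allow two to three days at 28 °C and plate each parent alone too, as Agrobacterium can show some background on spectinomycin. If it does, go up to 200 to 300 µg/mL. Restreak a few colonies before confirming by PCR, because leftover donor can give a false positive.

The running spots won't explain this, since the old vector gave hundreds under the same conditions, though letting them soak in before moving the plates will help your yield.

Should the right selection also give nothing, check that the new vector has an oriT and that its host supplies transfer functions. Plasmids often arrive in an ordinary cloning strain such as DH5α, which needs a helper like pRK2013 in a triparental mating. If there's no oriT, electroporate about 50 ng of miniprep and recover for two to three hours before plating.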